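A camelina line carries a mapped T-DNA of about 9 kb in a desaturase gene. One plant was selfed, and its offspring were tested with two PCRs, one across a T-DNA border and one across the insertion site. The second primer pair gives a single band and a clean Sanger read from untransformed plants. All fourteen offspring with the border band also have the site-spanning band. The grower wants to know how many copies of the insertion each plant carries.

Camelina is hexaploid, and fourteen carriers include no apparent homozygote. With disomic inheritance, selfing gives 1:2:1, so each carrier is hemizygous with probability 2/3. Fourteen in succession has probability (2/3)^14, about 0.3%.

Consider what the spanning primers encounter. Wild types and hemizygotes offer a perfect template, which outcompetes the homeologs and reads cleanly. In homozygotes, both targets are too long to amplify. With the competition gone, a homeolog can yield a band of the same size. Wild-type validation never tests that condition.

The information therefore lies in the band's sequence. Align the homeologs, then sequence the spanning product from the two-band plants themselves. Target bases at the distinguishing positions support hemizygosity, while consistent homeolog bases indicate a probable homozygote. In that case, redesign the primers with more 3' mismatches to the homeologs, and confirm that those plants lose the band while hemizygous siblings keep it.

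If every product is on target, suspect the insertion itself. A lethal deletion or rearrangement is possible, though unproven, so prefer another line.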